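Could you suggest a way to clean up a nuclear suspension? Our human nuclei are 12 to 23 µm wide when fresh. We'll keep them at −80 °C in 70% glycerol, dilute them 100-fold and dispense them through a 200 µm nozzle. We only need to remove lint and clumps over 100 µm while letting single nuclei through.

You would be choosing an opening from sizes taken before storage, for material used afterwards. That can go wrong because ending a treatment needn't end its effects. Nuclei stored your way can stay about a quarter narrower and a third lower after dilution, for unknown reasons, so a snug trap drawn to fresh dimensions could lose them.

For that to hurt, though, something has to hold the nuclei or depend on their exact size. Yours need only pass through, and a mesh that clears 23 µm also clears anything smaller. Use an ordinary 40 µm cell strainer. Wet it with buffer, pass the diluted suspension through, rinse once and dispense.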